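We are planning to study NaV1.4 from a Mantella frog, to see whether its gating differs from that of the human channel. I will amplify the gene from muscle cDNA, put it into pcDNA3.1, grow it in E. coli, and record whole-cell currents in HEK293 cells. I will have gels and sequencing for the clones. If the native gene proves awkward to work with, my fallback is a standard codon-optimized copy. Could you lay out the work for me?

Replace your fallback with a maximally divergent gene, to be ordered if the native one rearranges even under gentle growth. NaV1.4 genes from Phyllobates terribilis and Dendrobates tinctorius recombine in E. coli in pcDNA3.1, and routine optimization does not cure them. Versions recoded as far as possible from the original DNA are stable and functional. The cause is unsettled, and neither finding is established for Mantella, so check your own clones.

Begin by sequencing your cDNA PCR products directly, which gives you a reference that bacteria cannot have altered. Grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C, alongside a stable plasmid with the same backbone. Regrow at preparation scale, digest, and fully sequence those without unexpected bands. This reveals instability but does not explain it.

Keep the native construct if it stays correct under usual conditions. If it survives only the gentler ones, use those and verify every preparation. If the control rearranges too, sort out your strain and handling. Recode if your construct alone fails under both conditions.

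To recode, change as many bases as you can without changing any amino acid. There is no established algorithm or target divergence. As untested precautions, also move away from any failed version and avoid repeats, promoter-like motifs, GC extremes and runs of rare codons. Confirm the translation and tell the supplier to turn automatic optimization off. A low-copy vector is another option, and recoding is not shown to be better.

Clone the new gene and repeat the stability check. For recording, a workable mix is 3 µg DNA per 35-mm well, made up of 70% channel, 15% EGFP and 15% SV40 T antigen plasmids. The two known frog channels give small currents, so be prepared for that here. Start the human comparison once your verified construct gives currents clearly above those of mock-transfected cells.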